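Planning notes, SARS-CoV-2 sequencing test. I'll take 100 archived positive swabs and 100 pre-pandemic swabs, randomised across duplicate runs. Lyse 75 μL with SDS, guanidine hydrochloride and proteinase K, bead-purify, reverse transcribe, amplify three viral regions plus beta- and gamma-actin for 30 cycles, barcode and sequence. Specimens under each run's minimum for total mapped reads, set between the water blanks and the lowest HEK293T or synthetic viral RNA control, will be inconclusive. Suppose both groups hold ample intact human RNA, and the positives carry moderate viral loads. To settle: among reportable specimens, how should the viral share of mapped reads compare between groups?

The comparison depends on what each group has available to amplify. Your pre-pandemic swabs contain actin RNA but no SARS-CoV-2, so their mapped reads should be almost entirely actin. Your positives contain both, and moderate viral loads should amplify readily across three regions in 30 cycles.

One concern is that the read minimum could select the groups differently. Positives get reads from both virus and actin, whereas negatives rely on actin alone, so poor negatives would preferentially become inconclusive. That would matter with scant or degraded material. With ample intact human RNA, though, both groups should comfortably clear a threshold set below your lowest control. Unused viral primers may form some dimers, but these shouldn't map as viral amplicons if you require the sequence between the primers.

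Abundant actin could also compete with the viral targets and lower their share. To erase the difference, it would have to push them down to background, which is plausible near the detection limit but unlikely at moderate loads.

Finally, barcode misassignment or slight carryover can put viral reads into negatives, especially when half your specimens are positive. Misassignment is usually, as a rough figure, a fraction of a percent, and lower with unique dual indexes. That may affect where you set a positivity cutoff, but it is far too small to make the groups look alike.

You should see a much higher viral share in the archived positives, with the pre-pandemic swabs at or near zero and nearly all specimens reportable in both runs. The positives will vary widely, plausibly from a few percent to most of the mapped reads, depending on their ratio of viral to human RNA. The share should separate the groups clearly, although it is only a rough guide to viral load.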